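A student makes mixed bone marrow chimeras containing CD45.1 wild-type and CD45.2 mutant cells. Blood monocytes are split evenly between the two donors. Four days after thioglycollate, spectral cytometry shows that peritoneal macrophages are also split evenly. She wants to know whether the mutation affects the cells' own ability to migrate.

**1. Does the even split establish normal movement?**

No. Mutant cells might both enter and leave more slowly, preserving their share. This is plausible, though unproven.

**2. How can she expose a hidden defect?**

She should randomize day-4 chimeras to intraperitoneal lipopolysaccharide or vehicle and count each donor's macrophages four hours later. Provided wild-type numbers clearly fall, a higher lipopolysaccharide-to-vehicle ratio for mutants suggests defective exit.

**3. What must she do whatever those counts show?**

She must compare sorted, lipopolysaccharide-unexposed macrophages in transwells. Calling migration normal requires equivalence in both assays.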